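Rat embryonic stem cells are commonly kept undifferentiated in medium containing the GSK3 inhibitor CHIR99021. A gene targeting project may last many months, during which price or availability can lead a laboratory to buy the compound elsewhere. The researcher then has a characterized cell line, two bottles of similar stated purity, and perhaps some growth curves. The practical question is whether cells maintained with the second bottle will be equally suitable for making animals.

Suitability depends on chromosomes, because aneuploidy reduces germline transmission. A change of CHIR99021 source can multiply the aneuploid fraction by two or more within about three passages, with no evident change in proliferation or death. Growth curves therefore offer little assurance. Nor does a purity figure identify what else is in the bottle. Impurities might strengthen GSK3 inhibition and disturb chromosome segregation, but this remains a hypothesis.

The essential precaution is to compare karyotypes before committing valuable cells. The working stock stays frozen or in the established inhibitor, and some of that inhibitor is reserved or reordered as a control. A single karyotyped vial is divided between two media that differ only in the source of the compound, ideally with a repeat in another thaw or line. Both cultures are grown for a minimum of three passages, each lasting about 48 hours.

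G-banded metaphases are then scored, preferably blind, and the affected chromosomes are noted. Detecting a fall of 25 percentage points with 80% power requires about 55 per culture. For euploid fractions p and metaphase counts n, the loss and its approximate 95% limits are given by

(p_old − p_new) ± 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new].

The new source is accepted when its culture meets the laboratory's injection threshold and the upper limit is an acceptable loss. An interval that merely includes zero is insufficient, and an inconclusive one calls for more metaphases. After a failure, work resumes with the established source and unexposed cells, since restoring the medium does not restore lost chromosomes.

Every karyotype is filed with its supplier and lot, clone numbers are planned from the fresh rate, and cells are checked again before injection. The supporting evidence is slim and does not tell us how frequently sources differ. Applying the same test to new lots from a familiar supplier is a sensible extension.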